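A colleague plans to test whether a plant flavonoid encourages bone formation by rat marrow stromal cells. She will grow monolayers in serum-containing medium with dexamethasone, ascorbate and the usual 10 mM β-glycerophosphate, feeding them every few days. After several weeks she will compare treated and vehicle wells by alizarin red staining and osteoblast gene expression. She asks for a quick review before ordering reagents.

The phosphate supplement needs another look. In human marrow monolayers, free phosphate from β-glycerophosphate falls at each feed and rebuilds faster as cells differentiate, and osteoblast markers shift with the dose. The 10 mM supplement also gives extra mineral with a calcium-to-phosphate ratio below bone's 1.63, which stains positive anyway. She should expect similar trouble in rat cells, but needs to confirm it, especially as laboratories report differing results.

Using cells from at least two rats, plus cell-free wells, she should compare no supplement, 3 and 10 mM β-glycerophosphate, and 3 mM sodium phosphate. The last is made from dibasic and monobasic solutions mixed to pH 7.4, and gives 4 mM total in a medium containing 1 mM. She should measure medium phosphate around feeds, then extract the day-28 layers in 1 M hydrochloric acid and assay both ions colorimetrically.

If sodium phosphate gives steady levels, mineral with a molar ratio near 1.63 and clear cell-free wells, she should use it for the flavonoid test. Otherwise, she should adjust its dose first.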